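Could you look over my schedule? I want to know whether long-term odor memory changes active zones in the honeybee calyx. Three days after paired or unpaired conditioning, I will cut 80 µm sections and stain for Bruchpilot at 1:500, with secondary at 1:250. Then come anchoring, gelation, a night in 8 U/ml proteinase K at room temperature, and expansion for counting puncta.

Most people would stain once, assuming digestion leaves nothing to bind. However, expanded sections are generally dimmer, and informal experience suggests that restaining helps even after proteinase K. Keep your first staining. Between digestion and expansion, add two days in primary and two in secondary, at 4 °C and your original dilutions. Try one spare brain first, comparing once-stained and restained gels at matched settings and depth, corrected for each gel's expansion. Restain both training groups if puncta brighten while a control given only secondary in both rounds stays dark. Otherwise, keep your schedule.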